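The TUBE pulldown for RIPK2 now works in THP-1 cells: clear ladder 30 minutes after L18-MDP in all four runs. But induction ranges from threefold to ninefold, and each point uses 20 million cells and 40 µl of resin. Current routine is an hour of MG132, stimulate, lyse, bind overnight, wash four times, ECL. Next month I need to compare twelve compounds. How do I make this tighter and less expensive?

I would drop the MG132 first, then move the assay into plates. L18-MDP induces mainly K63 and M1 chains on RIPK2, which signal and need no protection from the proteasome. An hour of MG132 depletes the free ubiquitin needed to build them and can raise the baseline, so it may be adding variability. Compare with and without on three days, keeping 20 mM fresh NEM in the lysis buffer.

Some of your spread is probably arithmetic, because dividing by a faint unstimulated lane on ECL gives unstable ratios. Check whether your four runs differ mainly in that lane. From now on, express results as a percentage of the stimulated DMSO control on the same blot, ideally with fluorescent detection. Also keep cultures below a million cells per ml, use single-use ligand aliquots, and stagger additions so that every sample gets exactly 30 minutes.

To cut costs, try 2.5, 5 and 10 million cells against 10 and 20 µl of resin, binding for two hours. I would expect 5 to 10 million to be enough. Match protein inputs, and check capacity by repeating the pulldown on the flow-through. Magnetic resin makes small volumes easier to wash consistently.

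For twelve compounds, TUBE-coated 96-well plates with anti-RIPK2 detection need far fewer cells and make replicates affordable. Validate the format against your blot with a ponatinib or GSK583 titration. Pretreat with compounds for 30 to 60 minutes at 0.1 and 1 µM in matched DMSO, then run eight-point curves on the best three or four. Include unstimulated, stimulated and reference inhibitor controls in every run.

If the plates are not ready in time, rank the compounds by IL-8 ELISA and confirm the leaders with the smaller pulldown, since IL-8 also falls with toxicity or downstream inhibition. Either way, blot inputs for total RIPK2 so that loss of the protein is not mistaken for loss of ubiquitylation.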